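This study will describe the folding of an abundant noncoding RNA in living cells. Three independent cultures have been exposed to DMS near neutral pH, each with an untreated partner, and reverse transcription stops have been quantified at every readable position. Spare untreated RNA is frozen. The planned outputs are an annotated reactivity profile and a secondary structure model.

Cellular RNA can contain pseudouridine, which reads as U in sequencing but may give DMS stops more readily. Masking every U would conceal such sites, and interpreting them as folding could mislead. Because support for this association is sparse and conflicting, we will test it in our RNA.

1. We will record and plot all U and G stops that consistently exceed their controls. These bases will be set to missing only in the folding input.
2. Reactive uridines will be compared with known modification sites.
3. About 30 micrograms of spare RNA will receive 0.17 M CMCT in denaturing urea-bicine-EDTA buffer (near pH 9, 37 °C, 10 minutes). Precipitation and incubation in 50 mM sodium carbonate with 2 mM EDTA (pH 10.4, 37 °C, four hours) will leave adducts selectively on pseudouridine.
4. Stops will be scored against a mock reaction. Widespread G and U stops will prompt us to repeat the reversal.

Sites detected by both reagents will be annotated as probable accessible pseudouridines, CMCT-only sites as probable shielded pseudouridines, and DMS-only sites as possible ordinary uridines in unusual surroundings.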